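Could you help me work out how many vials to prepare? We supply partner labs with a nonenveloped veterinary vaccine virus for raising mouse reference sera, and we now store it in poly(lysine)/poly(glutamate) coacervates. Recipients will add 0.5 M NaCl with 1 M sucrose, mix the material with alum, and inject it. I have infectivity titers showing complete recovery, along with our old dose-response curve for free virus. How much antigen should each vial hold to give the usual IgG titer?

Most people would read the dose off the old curve, since all the infectivity comes back. Expect that dose to give less IgG than before, even from vials that never get warm. The polypeptides go into the syringe too, and although polycations can be adjuvants, here they are more likely to interfere. They may cover dominant epitopes while sparing receptor-binding sites, or compete for alum. The salt and sugar may also affect alum.

Hold off on filling vials and work through these steps.

1. Above all, run an unheated pilot at matched antigen and alum doses. Compare free virus in buffer, free virus in release solution, free virus in release solution with polypeptides, and coacervate-derived virus. Neighboring groups estimate the effects of vehicle, polypeptides, and encapsulation. Add a polypeptide-only control and, if possible, repeat without alum. A gap that persists argues against alum interference alone.

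2. Examine the released material microscopically at injection concentration. Your solution can restore titer without dissolving every droplet, so assay antigen in both phases.

3. Compare antibody binding to released and free virus in solution at equal capsid concentration. Weaker binding suggests masking.

4. Spin down each alum formulation and calculate adsorption as 1 − (supernatant antigen / total antigen). Use an alum-free blank, since droplets also pellet. Less adsorption with polypeptides suggests competition.

5. Titrate the sera against native virus. Calculate the geometric mean titer ratio, coacervate over free, with its confidence interval. Keep the old dose only if the lower bound clears a margin chosen beforehand.

If it falls short, try removing the polypeptides before adding alum, or using shorter ones. Both remedies are untested and need confirmation by IgG. The evidence for the deficit is narrow and supplies no correction factor, so base the vial contents on antibody responses to your final preparation.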